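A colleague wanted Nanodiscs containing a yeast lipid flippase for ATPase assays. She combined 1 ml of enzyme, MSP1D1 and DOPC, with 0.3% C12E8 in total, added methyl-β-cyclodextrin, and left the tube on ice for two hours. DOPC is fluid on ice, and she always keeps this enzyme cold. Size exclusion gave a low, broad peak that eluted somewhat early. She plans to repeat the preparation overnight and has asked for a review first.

Move the assembly to 30 °C for 15 minutes, and chill only afterwards. With cyclodextrin, fluid lipid does not guarantee good discs. The reagent probably captures detergent faster than cold lipids can exchange, leaving fewer, less uniform particles. Her trace fits that pattern, and she should not count on extra hours to repair it.

She should combine the components in glycerol-free buffer, with about eight MSP1D1 per enzyme, and prewarm for 5 minutes. Her detergent concentration is 18.6 × 0.3, or 5.6 mM, so 1 ml needs 5.6 µmol of cyclodextrin, added at once and mixed immediately. More can strip lipid. After the incubation, she should spin at 100,000 × g for 20 minutes at 4 °C and run a cold, detergent-free column, looking for a taller, narrower peak at 280 nm.

The temperature evidence comes from empty discs, so her gain is uncertain. To check for heat damage, she can resolubilise some discs with detergent and substrate, then compare turnover per enzyme with the starting material.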